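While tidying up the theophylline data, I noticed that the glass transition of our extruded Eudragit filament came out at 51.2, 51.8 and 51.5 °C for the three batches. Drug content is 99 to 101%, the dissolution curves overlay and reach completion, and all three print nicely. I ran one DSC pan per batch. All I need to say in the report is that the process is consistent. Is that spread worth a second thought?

No, that spread is fine. A range of 0.6 °C is within normal DSC repeatability for a glass transition, and three pans from a single batch could easily differ that much through pan contact, moisture or placement of the baseline. With matching drug content, dissolution and printing, you have good evidence of a consistent process.

One pan per batch is enough for that claim. It doesn't let you separate batch variation from measurement variation, so just give the values and say how many you ran. I wouldn't repeat anything.

For the report, you could write: "The process was consistent across three batches, with glass transition temperatures of 51.2, 51.8 and 51.5 °C (one measurement per batch), drug content of 99 to 101%, complete and overlapping dissolution profiles, and good printability." In the methods, note the heating rate, which heating you used, and whether the values are onsets or midpoints.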